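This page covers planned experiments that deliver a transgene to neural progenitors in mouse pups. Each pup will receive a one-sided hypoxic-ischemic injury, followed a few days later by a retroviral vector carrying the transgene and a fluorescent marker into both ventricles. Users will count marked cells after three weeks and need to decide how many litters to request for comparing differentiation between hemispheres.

Each marked cell descends from a cell that met the vector and divided, so the final count reflects infection, proliferation, migration and survival. Rats injured at P6 and injected at P8 have fewer marked cells on the injured side. If the favored explanation, a shortage of dividing progenitors, is right and extends to mice, your yield will be uneven too.

1. Count both sides in a few pups at 48 hours after injection and at three weeks. Two times distinguish an early gap from a later one.
2. Include hypoxia-only shams, because the opposite hemisphere also experiences low oxygen.
3. Calculate R as injured count divided by contralateral count, since your species and timing need their own value.
4. Sample equally if endpoint R is near 1. If it is low, start by trying about 1/R times as much injured tissue to bring the cell tallies closer.
5. Record cells per matched section with every percentage, since a share can grow while its number shrinks.

Request extra litters only after your own mice show that you need them.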